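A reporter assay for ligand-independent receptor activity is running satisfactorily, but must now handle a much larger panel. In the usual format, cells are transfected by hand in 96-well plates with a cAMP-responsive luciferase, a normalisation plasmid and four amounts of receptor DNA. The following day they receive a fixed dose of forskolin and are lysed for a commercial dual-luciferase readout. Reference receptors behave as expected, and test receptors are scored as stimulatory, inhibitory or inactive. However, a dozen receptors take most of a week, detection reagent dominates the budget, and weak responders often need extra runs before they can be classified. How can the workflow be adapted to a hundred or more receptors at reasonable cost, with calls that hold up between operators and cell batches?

Move to reverse transfection in 384-well plates, using one large batch of frozen, assay-ready cells. This cuts reagent use about fourfold and removes much of the batch variation. Array concentration-matched DNA in master plates, stamp out about 25 ng total per well, and add transfection reagent and then 5,000 to 8,000 cells with a dispenser.

Keep all four DNA amounts, since the trend is your best evidence for weak activity. Run triplicates with no forskolin, roughly its EC50 and a high dose (start at 50 µM), calibrated for each cell batch. Low background favours detecting stimulation and high background inhibition, so a single dose can miss weak responders or score a receptor inactive because its Gs and Gi effects cancel. A hundred receptors then fit on about fifteen plates, with empty vector and reference receptors on each and medium in the edge wells.

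For further savings, replace Renilla with a fluorescent protein read before lysis and use firefly reagent alone. Homemade dual-luciferase buffers are the better choice if fluorescence is too dim, and also make 96-well plates affordable if you lack a dispenser.

Validate with your existing dozen receptors across two operators and two cell batches, aiming for a Z′ of at least 0.5. Then fix the rules: run everything on three days, normalise within plates to identically treated empty vector, and require a dose-related effect exceeding three standard deviations of empty vector in at least two runs. Label borderline receptors indeterminate and retest them together with fresh DNA, and flag any that reverse direction with forskolin as possibly dual-coupled. Before calling any inactive, check surface expression and retest at the middle dose with pertussis toxin and, separately, in Gs-knockout cells. Until then, report "no net change".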